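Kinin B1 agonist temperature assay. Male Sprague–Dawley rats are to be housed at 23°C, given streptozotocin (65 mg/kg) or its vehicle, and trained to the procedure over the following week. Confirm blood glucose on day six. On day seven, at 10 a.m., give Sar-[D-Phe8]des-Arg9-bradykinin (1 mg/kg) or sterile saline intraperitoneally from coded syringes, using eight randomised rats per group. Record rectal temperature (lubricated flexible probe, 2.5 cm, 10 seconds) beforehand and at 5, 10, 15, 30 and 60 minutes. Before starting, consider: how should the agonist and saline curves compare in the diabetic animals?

Let's walk through what touches these rats. Streptozotocin destroys beta cells, and a week of hyperglycaemia and oxidative stress induces the normally scarce B1 receptor. The drug and its vehicle are long gone by testing. Diabetes can also weaken heat production at 23°C, but both diabetic groups share that, and one week is unlikely to abolish their ability to warm up.

Next come the hands, needle, saline, lubricant and probe. Handling and repeated probing can add roughly half a degree, while a small injection and a film of lubricant remove very little heat. The shallow probe may read slightly low, but its depth is fixed. To create a drug effect, these influences would have to differ between groups, and to hide one they would have to push temperature near a ceiling. Training, coded syringes and identical timing make both unlikely.

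Then we have the peptide, which is modified to resist breakdown and concentrated enough that losses to syringe plastic should be trivial. Besides driving prostaglandin-dependent inflammatory and sensory signalling, which favours warming, it can dilate vessels. To reverse our answer, that would need to produce sustained heat loss or marked hypotension, which seems less likely in conscious rats with intact reflexes.

We should therefore expect the diabetic agonist curve to rise above the saline curve, by roughly 0.5 to 1°C, separating within about 15 to 30 minutes and probably easing back towards the hour. Saline should give at most a small handling bump, and non-diabetic rats should show little separation. We can run this as planned.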